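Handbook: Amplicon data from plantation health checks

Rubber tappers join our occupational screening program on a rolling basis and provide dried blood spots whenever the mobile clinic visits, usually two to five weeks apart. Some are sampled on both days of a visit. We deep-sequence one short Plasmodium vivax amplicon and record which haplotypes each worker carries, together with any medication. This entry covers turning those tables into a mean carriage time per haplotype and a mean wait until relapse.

Sequencing one amplicon deeply still gives you one locus. A relapse with the same haplotype looks like continued carriage, and a relapse model tends to explain long carriage as a chain of short episodes. Reading off the posterior will probably understate both requested times.

1. Set up an MCMC fit over the unobserved start and end dates, accounting for drugs and their prophylactic periods so that cure is not counted as natural clearance. Estimate haplotype acquisition, detection, relapse and liver clearance jointly. Use Weibull carriage times with mean d, shape k and scale d/Γ(1+1/k).

2. Anchor detectability on the two-day visits, because carriage seldom changes overnight. About 0.5 is a starting point, but sequencing may differ.

3. Test whether the pipeline can recognize long carriage, since this decides what you may claim. Generate data on the actual clinic dates across a range of shapes, detectabilities, relapse rates and means, some several times your estimate. Leave the priors alone, refit, and graph fitted against generating means. Retain every generating mean whose fit resembles yours.

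4. Repeat that test separately for any falciparum data. It usually passes, except with poor detection or small k.

5. Look for signs that carriage really is brief, namely mostly one-off positives and an equally short estimate with relapses switched off. Remember that haplotype dropout shortens positive runs too. Refit using every second visit to gauge dependence on the schedule.

6. Write "probably at least" before the mean detectable carriage time unless step 3 succeeds. Explain that the upper credible limit is no ceiling and that relapses are probably less frequent than fitted. Do not rank the species by clearance speed on this basis.

This behavior is known from models with constant relapse and detection rates and is not guaranteed, so apply no fixed multiplier. Extra amplicons that separate sibling parasites may help, which you should confirm by simulation.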